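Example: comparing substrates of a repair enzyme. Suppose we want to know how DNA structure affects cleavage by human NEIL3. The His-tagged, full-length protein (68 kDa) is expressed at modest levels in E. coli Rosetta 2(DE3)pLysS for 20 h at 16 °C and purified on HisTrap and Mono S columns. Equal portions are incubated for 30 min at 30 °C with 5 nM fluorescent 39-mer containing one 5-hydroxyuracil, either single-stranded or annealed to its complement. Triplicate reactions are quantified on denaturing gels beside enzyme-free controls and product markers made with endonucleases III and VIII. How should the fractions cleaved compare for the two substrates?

If this comparison misled you despite clean controls, I would look first at the protein preparation. An enzyme-free lane shows that the DNA is stable, and the markers show where products run, but neither identifies the protein that made the cut. Host Nth, Nei and Fpg can act on 5-hydroxyuracil, and with modest NEIL3 expression and only 5 nM substrate, a trace could be detectable.

To reverse the comparison, though, those enzymes would have to survive both columns and outperform NEIL3. Mono S could retain basic host glycosylases, but they are untagged and should mostly have been lost during the HisTrap washes. They also strongly favour duplex DNA, whereas NEIL3 favours single strands. Carryover would therefore tend to raise the duplex value and narrow the gap, and would be a poor explanation for a single-strand preference. A little background is possible, but a reversal is unlikely. If duplex cleavage is unexpectedly strong, an identically purified catalytically inactive NEIL3 would test its origin.

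The other step those controls cannot see is the conversion of base removal into a strand break. NEIL3 has weak lyase activity, so some product may remain as full-length abasic DNA or stay covalently attached to the enzyme. This can appreciably lower the cleaved fraction, but it would have to conceal much more single-stranded than duplex product to overturn a pronounced preference. I would expect it to affect the percentages more than the order. Treating a parallel aliquot with hot alkali would reveal uncut abasic sites if you also want total excision.

You should see a clearly larger fraction cleaved with the single-stranded 39-mer, and weak cleavage of the duplex. The exact percentages depend on how much of the enzyme is active, and a large excess could narrow the difference by exhausting the single-stranded substrate. The planned comparison is suitable for showing that preference.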